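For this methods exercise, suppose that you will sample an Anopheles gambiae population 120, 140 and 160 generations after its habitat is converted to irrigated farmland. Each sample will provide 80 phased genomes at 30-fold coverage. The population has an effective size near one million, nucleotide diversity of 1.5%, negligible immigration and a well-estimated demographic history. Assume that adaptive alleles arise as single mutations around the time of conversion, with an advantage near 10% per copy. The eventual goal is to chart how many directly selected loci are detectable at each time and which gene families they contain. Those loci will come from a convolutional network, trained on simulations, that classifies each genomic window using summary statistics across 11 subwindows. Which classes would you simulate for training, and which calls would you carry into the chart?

Our usual starting point would be five classes: hard sweep, soft sweep, linked to each, and neutral. Since adaptation here comes from single new mutations with negligible immigration, true sweeps should be hard, which tempts us to drop the soft classes. High diversity doesn't overturn that assumption, and good coverage and known demography limit other artefacts.

But how far will these sweeps have got? Starting from one copy in two million, an allele's odds grow about 1.1-fold per generation. Those that escape loss get a head start of roughly 1/(2 × 0.1) = 5, giving effective starting odds of 5/2,000,000, or 1/400,000. At our three dates, the odds are about 1.1^120/400,000 ≈ 0.23, 1.1^140/400,000 ≈ 1.6 and 1.1^160/400,000 ≈ 10. So we expect a typical allele to be in the minority, then at intermediate frequency, then common but unfixed, with considerable scatter.

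If we trained only on completed sweeps, the network could call these loci soft, linked or neutral, because ancestral haplotypes remain, though findings on how such networks label partial sweeps are mixed. Our chart might then track growing resemblance to the training set while missing sweeps that were already detectable. We therefore need incomplete sweeps in training.

We also need their flanks. Selection this strong drags long haplotypes along, and without linked classes we could count neighbouring windows as targets and credit unrelated gene families.

We should simulate five classes under our demography: neutral, partial hard sweep, completed hard sweep, and a linked class for each sweep type, with the selected site outside the central subwindow and frequencies spanning those expected at our dates. We would chart only central partial and completed calls, merging adjacent ones into single loci.

We can be fairly confident that partial calls will dominate and detections will rise, though power at generation 120 is uncertain. Our one precaution is to measure recall and linked-window false calls on held-out simulations for each date.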